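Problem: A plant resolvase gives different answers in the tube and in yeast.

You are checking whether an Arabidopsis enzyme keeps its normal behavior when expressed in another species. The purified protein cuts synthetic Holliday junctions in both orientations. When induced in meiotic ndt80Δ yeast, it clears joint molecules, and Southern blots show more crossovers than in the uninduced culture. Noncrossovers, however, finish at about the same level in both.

Suspect the comparison first. Arrested cells keep breaking their DNA, and the enzyme probably cuts young intermediates otherwise destined to become noncrossovers. Its own noncrossovers then merely replace those counted in the control.

Repeat in a REC104-FRB anchor-away strain. Let junctions build for about seven hours, stop breakage with 1 µg/mL rapamycin, and induce roughly an hour later. Verify that products stay level with rapamycin alone. Within the induced culture, divide crossovers gained since induction by noncrossovers gained. Report a crossover preference only if this ratio remains well above one.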